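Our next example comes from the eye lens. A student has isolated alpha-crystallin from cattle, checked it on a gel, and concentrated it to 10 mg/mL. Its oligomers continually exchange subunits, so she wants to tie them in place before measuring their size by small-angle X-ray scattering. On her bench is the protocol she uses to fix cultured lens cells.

That protocol calls for 1% formaldehyde, and ten minutes of it can turn isolated proteins into aggregates. She could end up sizing particles she created. BS³ is gentler, ordinarily leaving curves almost identical through an hour at 1-10 mM. She should begin with half an hour in fresh 1 mM BS³, in amine-free buffer, then quench with 20-50 mM Tris. Her fallback is 0.1% formaldehyde for 20 minutes at most. Neither is guaranteed for crystallin, so she overlays an untreated curve and rejects anything that adds low-angle intensity.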